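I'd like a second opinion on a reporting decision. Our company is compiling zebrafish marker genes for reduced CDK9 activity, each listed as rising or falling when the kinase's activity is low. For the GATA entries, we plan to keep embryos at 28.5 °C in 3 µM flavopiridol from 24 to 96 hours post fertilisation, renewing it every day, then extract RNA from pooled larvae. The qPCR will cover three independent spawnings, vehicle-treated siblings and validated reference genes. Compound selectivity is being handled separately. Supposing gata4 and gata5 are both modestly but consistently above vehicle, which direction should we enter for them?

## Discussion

The entry is meant to say what these genes do when CDK9 activity is low, whereas the experiment records their relative abundance after three days of inhibitor. Independent spawnings and sibling controls handle clutch variation, daily renewal limits drug loss, and selectivity is covered elsewhere. Validated references reduce my concern about normalisation, although broad transcriptional inhibition makes small ratios harder to interpret.

What I haven't seen established is that CDK9 activity is still low at 96 hours. The kinase sits in a feedback system. Much of it is held inactive by the 7SK complex with HEXIM and LARP7, and inhibiting transcription, including with flavopiridol, releases that reserve. HEXIM production itself depends on CDK9. A saturating dose would inhibit the released kinase too, but partial inhibition could let transcription recover, or even overshoot at some genes.

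Is this dose saturating? In cultured cells, 3 µM would shut down most polymerase II elongation. Larvae that keep developing for three days must be transcribing, so their effective exposure is probably much lower than the bath concentration suggests. That leaves both room and time for compensation. A modest rise in gata4 and gata5 could therefore be reproducible, entirely on target, and still opposite to their response when activity first falls. None of the planned controls would distinguish those cases.

I can't say that rebound is the explanation, but it is plausible enough that entering "rising" risks the wrong sign, while "falling" would have no measurement behind it.

I would leave the direction unassigned for both and record only that they rose after prolonged flavopiridol. To assign it, I would measure the transcripts a few hours after dosing as well as at 96 hours, alongside polymerase II Ser2 phosphorylation, and enter the direction seen when that phosphorylation is demonstrably reduced.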